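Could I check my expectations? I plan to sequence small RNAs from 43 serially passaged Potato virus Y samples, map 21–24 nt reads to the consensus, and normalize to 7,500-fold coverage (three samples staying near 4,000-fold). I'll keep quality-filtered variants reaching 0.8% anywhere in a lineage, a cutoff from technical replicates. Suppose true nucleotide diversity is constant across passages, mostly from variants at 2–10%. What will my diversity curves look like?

My first thought is whether the three shallower samples could produce artificial dips. At 4,000-fold coverage, a 2% variant is represented by about 80 reads, against 150 at 7,500-fold, and the 0.8% cutoff corresponds to 32 reads. The sampling error on that variant is roughly 0.2 percentage points, so it stays well clear of the threshold. Nucleotide diversity is calculated from frequencies, and its finite-sample bias is about one part in the read depth. Coverage would have to fall to a few hundred reads over much of the genome for detection to suffer seriously. Small RNA coverage is uneven, so some sites will be noisy, but the hot and cold spots should largely recur between samples.

Next I wonder about keeping any variant that reaches 0.8% somewhere in a lineage. That discards persistently rare variants and admits a little error at retained sites in other passages. However, a site at 5% contributes about 0.095 to summed diversity, whereas one carrying 0.1% error contributes about 0.002. It would take roughly fifty such sites to equal one real variant, and the same site list applies throughout the lineage. With most diversity at 2–10%, I expect a small offset, with no reason for a trend across passages.

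So I expect your curves to be approximately flat, close to the true diversity and perhaps slightly below it because the rarest variants are excluded. Individual variants may rise and fall while the total stays level. The three 4,000-fold samples should sit at the same height as the rest, with read-sampling noise about 1.4 times larger, which may be hard to see beneath ordinary library-to-library scatter. Your normalization and cutoff should not create a rise, decline or dip of any consequence.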